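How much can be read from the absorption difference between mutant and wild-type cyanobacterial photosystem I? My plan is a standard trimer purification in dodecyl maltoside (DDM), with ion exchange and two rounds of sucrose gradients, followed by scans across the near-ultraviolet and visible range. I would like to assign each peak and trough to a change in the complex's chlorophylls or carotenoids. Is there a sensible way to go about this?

An absorption spectrum adds up all the pigment in the cuvette, whether or not it is built into the protein. Loosely attached carotenoid absorbs at 350–520 nm but not in chlorophyll's red band. Uneven amounts can survive your protocol, and a wild-type excess then looks like carotenoid missing from the mutant. This is established in a Synechocystis mutant and wild-type pair, and worth allowing for in others.

Separate the two pools before assigning anything there:

1. Scan both samples and retain the data.
2. Dilute both stocks twofold with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM.
3. Spin them on 10–30% sucrose gradients made in that buffer, at 242,832 × g for 12 hours.
4. Rescan the trimer bands under the original conditions.
5. Divide every spectrum by its 550–750 nm area, multiply by its chlorophylls per monomer, and overlay the two mutant-minus-wild-type curves.

Expect any loose-carotenoid contribution to largely vanish and the red difference to remain almost as it was. Assign only the features present in both curves to the complex's own pigments.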